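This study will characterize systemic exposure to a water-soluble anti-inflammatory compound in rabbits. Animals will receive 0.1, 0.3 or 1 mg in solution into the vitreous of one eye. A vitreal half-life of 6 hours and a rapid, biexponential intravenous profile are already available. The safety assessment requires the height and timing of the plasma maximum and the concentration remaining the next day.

Before fixing the blood schedule, simulate both direct absorption and passage through a slow ocular transit compartment. Vitreal half-life describes only departure from the vitreous. If arrival in blood lags, a direct model can put the peak many hours early, roughly double its height and understate next-day concentrations.

The transit amount B will follow dB/dt = k1·A − k2·B, where A is the vitreal amount and k2·B feeds a two-compartment systemic model. We will set k1 to 0.116 per hour and try k2 at 0.039, 0.116 and 0.35. The direct version will feed k1·A into plasma.

To cover either outcome, blood will be drawn at 0.5, 1, 2, 4, 6, 9, 12, 15, 18, 24 and 36 hours. After confirming dose proportionality, we will fit one k2 across doses, with vitreal and intravenous parameters fixed.

Support for transit is limited and inconsistent, so the analyst must compare both models on rise, peak and tail. Total area cannot separate them. If k2 greatly exceeds k1, we will report the direct model.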